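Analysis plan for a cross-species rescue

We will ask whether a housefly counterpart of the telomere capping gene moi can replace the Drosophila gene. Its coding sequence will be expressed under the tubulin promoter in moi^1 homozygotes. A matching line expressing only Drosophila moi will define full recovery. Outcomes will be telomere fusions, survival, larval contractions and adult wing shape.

The host allele is moi^1, which also roughly halves dTgs1, the independent protein encoded on the same message. Neither planned transgene supplies it. Even with Drosophila moi, larvae will contract less often and around a fifth of adults will have wing and ptilinum defects. That line cannot define full recovery, and similar defects in the housefly line could be wrongly blamed on the foreign protein.

We will therefore add moi^1 homozygotes carrying the complete tubulin-driven moi-dTgs1 genomic fragment as the healthy benchmark. The corresponding test construct will supply housefly moi together with intact, catalytically active Drosophila dTgs1, at the same insertion site and copy number.

Since this hybrid construct is new, we will blot larval brains and compare its dTgs1-to-actin ratio with the benchmark, correcting expression if it is low. All outcomes will be scored blind, and malformed adults will stay in the totals.

We will judge the housefly gene against the two-gene benchmark once both lines have comparable dTgs1.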